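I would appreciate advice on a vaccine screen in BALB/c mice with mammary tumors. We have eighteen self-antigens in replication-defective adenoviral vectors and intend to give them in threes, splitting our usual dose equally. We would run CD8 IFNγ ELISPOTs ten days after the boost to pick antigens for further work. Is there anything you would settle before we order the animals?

Settle the harvest date with a small pilot. With Lcn2 delivered by VSV-IFNβ to C57BL/6 mice, the CD8 response against liver tumor cells develops over weeks, and at one-third dose it can be undetectable on day 10 but positive on day 30. Your vector and model differ, so treat that as a reason to check.

Give a promising candidate alone at its pooled dose, beside an equal dose of an irrelevant-antigen vector. Preassign mice to harvests 10 and 30 days after the boost. Start early enough for controls to last, and record deaths.

At both dates, run a 48-hour ELISPOT on purified CD8 cells with candidate peptides, mammary tumor cells, unrelated tumor cells and no stimulus. Subtract the unstimulated count, multiply by 10^6 and divide by CD8 cells plated.

An early harvest suffices for that candidate if its tumor-cell response already clearly exceeds the control on day 10. A peptide response alone does not meet that test. For the rest, plan on deciding around day 30, and retest negatives singly at full dose before discarding them.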